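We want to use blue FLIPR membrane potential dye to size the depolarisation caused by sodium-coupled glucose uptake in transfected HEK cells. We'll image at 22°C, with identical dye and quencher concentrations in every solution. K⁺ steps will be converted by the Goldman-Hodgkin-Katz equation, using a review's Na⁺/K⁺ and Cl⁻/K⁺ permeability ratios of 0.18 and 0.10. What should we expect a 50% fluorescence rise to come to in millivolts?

Most people would worry about diluting the dye on adding glucose, but your matched solutions take care of that. I'm more interested in the proportions you're treating as known. When such a number is wrong and can't move, something else in the fit moves for it. Plant virologists see this when counting founding genomes from cells that show two reporter colours: wrongly assume a fifty-fifty mix, and the count drops to explain the missing doubles.

For you, the thing that moves is the dye's apparent charge, z. If those ratios are too high for your cells, the calculated steps are too small and |z| too large. You might get about 7 mV for a true 15, and judge the transporter's effect to be half its size.

So expect roughly 15–17 mV, from ΔV = (25.4 mV/|z|) × ln 1.5 with |z| at 0.6–0.7, but determine your own value, as that range rests on limited evidence. Take the slope of ln(F/F0) against ln[K⁺] above 10 mM, with an intercept. This Nernst approach can be good to about 10%, though only if K⁺ governs the potential, and in HEK cells it may not. A magnitude reaching 1 suggests you're underestimating. One well under 0.6 may mean weak K⁺ depolarisation and a twofold or greater overestimate, so confirm it by perforated-patch clamp before use.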